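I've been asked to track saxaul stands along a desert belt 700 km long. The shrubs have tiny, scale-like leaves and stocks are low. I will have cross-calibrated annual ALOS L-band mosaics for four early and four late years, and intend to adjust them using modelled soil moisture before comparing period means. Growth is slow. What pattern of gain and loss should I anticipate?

The near absence of leaves would trouble an optical survey, but L-band radar responds mainly to the woody parts of a plant.

My real concern is that I inherit many separate measurements already merged into one product. Differences between measuring occasions turn into differences between places. And if the merging altered their levels, even an excellent record of the conditions may be a poor guide to the error remaining.

Sparse shrubs let plenty of ground show through, so one satellite pass after rain could outweigh years of growth. I'd anticipate path-shaped gains where the late passes were damper, and losses where the early ones were. I might report a failing stand that is perfectly sound.

In seasonally dry woodland, ALOS mosaic stripes can bear little relation to soil moisture, probably partly because the provider has adjusted them already. I don't know that deserts behave alike, so I'll look for steps at path edges after my adjustment. If they remain, I'll map change for all 16 early–late pairs, separate the path combinations, and flag those that stand out locally in overlapping windows several paths wide. The woodland cutoff of 10 Mg C/ha for wooded pixels may exclude most saxaul, so I'll need to test that setting along with the 10th–90th percentile limits. I'll discard a pair where most windows flag it, and build each period's composite with years weighted by the pairs they have left.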